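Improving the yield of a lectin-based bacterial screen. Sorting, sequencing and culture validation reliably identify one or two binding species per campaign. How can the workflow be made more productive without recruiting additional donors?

The best return is probably from screening more isolates from the samples you already hold. Your workflow works, but abundant, bright, easily cultured binders tend to crowd out the rest.

First, use past campaigns to count how many taxa were detected, enriched, cultured and confirmed, and put your effort where the drop is largest.

- If you discard taxa with no input reads, revisit them, since sorting can lift rare binders above the detection limit. Leave them unscored and culture those that recur in positive fractions across donors but are scarce in blanks and negative fractions. Even apparent skin or environmental contaminants may bind specifically, though that won't prove they came from the donor.
- If few are enriched, sort bright and dim gates separately, using magnetic pre-enrichment for rare cells.
- If candidates won't grow, sort onto three or four media chosen from their identities, minimise oxygen exposure for anaerobes and incubate for two weeks.
- If the same species keep returning, suppress them with selective media and remove duplicates by MALDI early.
- If isolates fail validation, test five to ten per species under two growth conditions, because surface glycans vary with strain and medium.

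Bank all isolates in 96-well glycerol plates and screen them by flow cytometry, with a sugar competition control. Each additional lectin then costs only a staining run, and collection strains related to your hits extend the panel cheaply.

If broader screening still returns the same species, the lectin may simply be selective, and adding lectins with different specificities will yield more than deeper sorting.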